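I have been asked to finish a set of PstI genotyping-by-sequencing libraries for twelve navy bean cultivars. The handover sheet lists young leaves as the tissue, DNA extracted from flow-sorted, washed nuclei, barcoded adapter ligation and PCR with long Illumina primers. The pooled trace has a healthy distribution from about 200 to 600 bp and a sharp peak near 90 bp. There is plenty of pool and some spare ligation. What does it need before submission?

A peak of this size in a bean PstI library deserves a pause. When the input is total leaf DNA, it is probably a mitochondrial product, apparently formed by partial annealing of the long primers. That calls for a Triton X-100 wash to deplete organelle DNA and two-step PCR with annealing at 72°C.

These extracts, though, came from sorted, washed nuclei. The mitochondria were left behind before the DNA was isolated, so another depletion would accomplish nothing useful. Ordinary primer dimer is the sensible reading, and I will do the ordinary cleanup.

1. I will save the present trace and a small untreated aliquot so that I can see what the cleanup removes.

2. I will run the pool on a 2% agarose gel beside a 100 bp ladder, avoiding overloading and running far enough to separate the short band clearly from the smear.

3. Under blue light, I will cut out about 200 to 500 bp, recover the DNA on a gel extraction column and elute it in a small volume of Tris buffer.

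4. I will run a new trace. The 90 bp peak should be gone. I will also look around 125 to 130 bp, where amplified adapter dimer would appear, since that would waste reads.

5. If short material remains, I will do one magnetic bead cleanup at about 0.9 volumes of beads per volume of sample and check again.

6. I will quantify the pool by library qPCR, correct for its mean fragment length, dilute it to the facility's requested concentration and submit it.

Should recovery be too low, I can amplify the spare ligation with less primer and a hot-start polymerase, including a water blank to watch for reagent products. The existing DNA extracts are fine as they are.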